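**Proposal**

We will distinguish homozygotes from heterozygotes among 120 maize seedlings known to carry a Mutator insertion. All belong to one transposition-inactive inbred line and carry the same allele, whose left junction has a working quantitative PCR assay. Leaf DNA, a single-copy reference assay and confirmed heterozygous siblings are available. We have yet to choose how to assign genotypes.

**Review**

Inferring dosage from amplified signal can mislead when some sequences are recovered better than others. Gene clusters can even disappear from short-read assemblies of GC-rich bacteria, possibly through library bias or repeat collapse. In pooled transposon PCR, differences among junctions swamp the effect of genotype, making real insertions look too faint to accept.

That problem requires a comparison between different junctions, however, and this project has only one. Its sequence is identical in every seedling and in the confirmed heterozygotes, so any peculiarity of its amplification applies to all alike.

Ordinary relative quantification is appropriate. Run the junction and reference assays in triplicate, and express each seedling's ratio relative to the heterozygous siblings. Score values near one as heterozygous and values near two as homozygous.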